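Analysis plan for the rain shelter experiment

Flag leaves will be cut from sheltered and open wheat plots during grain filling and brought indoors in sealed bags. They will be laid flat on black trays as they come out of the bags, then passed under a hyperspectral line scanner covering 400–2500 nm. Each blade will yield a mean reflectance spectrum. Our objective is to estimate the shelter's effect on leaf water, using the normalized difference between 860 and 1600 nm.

Every blade will be imaged, turned and imaged again, with its orientation recorded. Otherwise, blades lying underside up would appear wetter through greater near-infrared and weaker 1600 nm reflectance. We provisionally attribute this to structure or composition, since the major water absorptions indicate the opposite surface.

Each index will be tested for orientation, shelter and their interaction, with blades nested within plots. Affected indices will be reported separately by surface. PROSPECT-inverted equivalent water thickness, which we expect to be insensitive to orientation, will become the primary outcome if our paired images confirm this.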